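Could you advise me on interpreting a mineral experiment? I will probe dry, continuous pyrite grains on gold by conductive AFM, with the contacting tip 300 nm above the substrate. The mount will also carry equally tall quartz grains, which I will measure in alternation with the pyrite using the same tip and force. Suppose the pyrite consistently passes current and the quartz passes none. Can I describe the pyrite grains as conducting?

Yes. Current becomes misleading when the tip is close to a conductive substrate: below roughly 20 nm, some setups cannot distinguish insulators from conductors. That boundary varies between labs and needs a local check, which your quartz supplies. At 300 nm you are far above the troublesome range, and an equally tall insulator would be passing nothing through a working tip. Collect your current–voltage sweeps as planned, saving the tip height with each. If they come out as you describe, report that the pyrite grains conduct.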